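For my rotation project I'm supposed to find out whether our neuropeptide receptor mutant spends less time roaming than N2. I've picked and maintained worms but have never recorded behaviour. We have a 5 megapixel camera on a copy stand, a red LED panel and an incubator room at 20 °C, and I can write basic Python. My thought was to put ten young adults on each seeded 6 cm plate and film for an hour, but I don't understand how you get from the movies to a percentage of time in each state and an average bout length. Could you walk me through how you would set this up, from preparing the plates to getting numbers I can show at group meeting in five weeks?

I'd track each worm's centre, then classify 10 second windows by speed and turning, since roaming is fast and straight.

- Seed plates with thin, even OP50 lawns and pick L4s the day before.
- Start with five worms per plate to limit collisions. Let them settle for 30 minutes, then film your hour at 3 frames per second, lit from below.
- Track with Tierpsy, plot speed against angular speed, and draw one line separating the clusters for both strains. Check it against the videos. Turning is noisy at low speed, so if the clusters blur, try a hidden Markov model on speed, acceleration and reversals, with Student's t emissions so outliers don't fragment bouts.
- Percentage roaming is the share of roaming windows, and bouts are consecutive runs. Flag bouts cut short by lost tracks or the movie ending.

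Pilot in week one, then film about ten plates per strain, interleaved over three days, leaving two weeks for analysis. Show each plate as one point.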